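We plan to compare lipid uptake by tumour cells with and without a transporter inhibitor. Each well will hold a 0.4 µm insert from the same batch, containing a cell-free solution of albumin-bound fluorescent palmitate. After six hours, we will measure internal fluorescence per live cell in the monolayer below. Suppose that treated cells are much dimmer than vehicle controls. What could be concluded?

Model answer. One might fear that the inhibitor merely leaves fewer cells, but fluorescence is measured per live cell.

A weak signal on the far side of a porous partition can reflect failed delivery, since anything too bulky to cross never gets its chance to act. Inserts of this grade can conceal lipid transfer from living neutrophils that unfiltered conditioned medium exposes, possibly because large vesicles or budded droplets are retained.

That explanation requires a large carrier, and this insert contains no cells to make one. The palmitate rides on albumin, a protein only nanometres across, while the pores are 400 nm wide. Both groups also have the same supply through the same kind of membrane. Read the result in the ordinary way: the inhibitor reduces accumulation of label from albumin-bound palmitate. Run the inserts as planned, subtract background, and express treated fluorescence relative to vehicle across independent experiments.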